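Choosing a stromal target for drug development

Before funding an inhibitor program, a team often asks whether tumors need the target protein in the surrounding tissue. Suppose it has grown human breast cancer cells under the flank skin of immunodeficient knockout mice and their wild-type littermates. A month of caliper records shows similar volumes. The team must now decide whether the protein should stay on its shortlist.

The decision should wait for a comparison that includes the mammary fat pad, because implantation site can determine whether a host effect is visible. With MDA-MB-231, losing host integrin α11 can reduce fat pad growth without detectably changing subcutaneous growth. A flank screen could therefore discard a useful target. Yet the natural site has blind spots too: with the same cells, differences among Rag1-null strains can emerge only subcutaneously. These patterns rest on limited evidence from one line, and modest effects may have gone undetected, so each model needs its own check.

Begin with a pilot at both sites, using its growth rates to set the schedule and its variance to choose group sizes. Within each genotype, assign animals randomly to the flank or fourth fat pad, holding sex, age, cell preparation and dose constant. A suitable starting inoculum is 2.5 million cells in 100 µL of phosphate-buffered saline. Add Matrigel only if engraftment demands it, as supplied matrix might obscure the stromal contribution. Include Rag1-null NOD and C57BL/6 flank groups to check that the assay can expose a host difference.

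Record tumor dimensions for four weeks and calculate volume as length × width²/2. Make the main site comparison around day 21, because tumors above roughly 500 mm³ become prone to ulceration and necrosis.

Fit log volume to genotype, site, time and their interactions, including a random effect for mouse. Test the genotype-by-site interaction directly, and present knockout-to-control ratios with confidence intervals for each site. If collagen is scored, nest images within tumors, and remember that an association with size does not establish cause.

A convincing reduction at either site is a reason to keep investigating the target. A null, however precise, applies only to tumor size at the site, dose and time examined.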